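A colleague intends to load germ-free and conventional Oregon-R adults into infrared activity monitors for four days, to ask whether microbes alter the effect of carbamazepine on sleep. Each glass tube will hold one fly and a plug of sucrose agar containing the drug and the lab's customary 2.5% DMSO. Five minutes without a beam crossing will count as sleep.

Lower the DMSO to 0.25% for both groups by using a 400× stock. On sucrose solution, 2.5% alone kills young germ-free Oregon-R adults although conventional ones tolerate it. Whether agar changes that is unsettled, and a dying fly would register as sleepy. Before recording, compare four-day survival on your agar at 0%, 0.25% and 2.5%, with three vials per level for each group. Confirm good solvent-free survival, then load the monitors at one level that the more sensitive group tolerates, giving each group vehicle and solvent-free tubes.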